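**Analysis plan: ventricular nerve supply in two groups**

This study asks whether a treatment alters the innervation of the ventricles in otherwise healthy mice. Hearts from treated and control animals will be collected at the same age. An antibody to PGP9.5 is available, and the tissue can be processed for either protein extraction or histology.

The primary outcome will be fiber density in sections. Lysate PGP9.5 is unsuitable because most of it apparently comes from cardiomyocytes, even without injury. Although the exact share is uncertain, halving the nerves might weaken a band by only about a tenth.

Matched regions will be triple-stained for PGP9.5, a myocyte marker and a second nerve marker. We will outline fibers, verify that the outlines exclude myocytes, and divide fiber area by myocardial area. Each heart's average will be scaled to the control mean, and any difference checked against the second nerve marker.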